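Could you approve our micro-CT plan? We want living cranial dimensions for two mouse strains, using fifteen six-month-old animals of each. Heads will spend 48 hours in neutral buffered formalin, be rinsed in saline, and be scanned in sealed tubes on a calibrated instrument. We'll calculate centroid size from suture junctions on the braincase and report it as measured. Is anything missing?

You're taking fixed dimensions to represent living ones, which makes me ask whether the material can move during preservation. Purified proteins certainly can: formaldehyde may gather them into clumps that inflate their apparent size. But that kind of error needs something mobile or soft. Your landmarks sit on mature, mineralised bone, which holds its dimensions through a short stay in neutral formalin.

Day 10.5 embryonic heads have no such support. They can lose 26–27% of linear size in Bouin's, calling for division by about 0.735, while formaldehyde–glutaraldehyde loses 2–8% and may still let shape change in air. Labs disagree on those losses, so check them against fresh specimens if you ever study embryos. The factor doesn't belong on adult skulls. Run your plan and report the centroid sizes unadjusted.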